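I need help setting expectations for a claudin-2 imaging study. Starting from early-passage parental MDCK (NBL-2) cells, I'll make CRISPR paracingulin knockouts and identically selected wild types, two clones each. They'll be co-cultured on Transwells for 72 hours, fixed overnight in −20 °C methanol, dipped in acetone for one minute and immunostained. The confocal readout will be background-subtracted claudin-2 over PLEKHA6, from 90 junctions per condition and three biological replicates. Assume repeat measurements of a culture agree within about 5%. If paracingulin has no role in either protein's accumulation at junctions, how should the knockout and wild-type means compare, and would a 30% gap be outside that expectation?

Let's separate two sources of spread. The 5% tells us how well we can remeasure one culture. It says nothing about how much two clones differ, and our genotype comparison rests on only two clones per side.

That matters especially with parental MDCK (NBL-2), which is a heterogeneous population. It gave rise to both tight, type I cells with little or no claudin-2 and leaky, type II cells with abundant claudin-2. Early passage doesn't remove that diversity. When we pick single cells, we can capture heritable, nearly on-or-off differences in the very protein we are measuring. Identical selection gives both groups the same lottery, but not the same draw. Co-culture equalizes medium and staining, and PLEKHA6 helps correct for imaging differences, but neither cancels a clone's own claudin-2 expression.

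How much variation would we need? With two clones per group, the standard deviation of the difference between means equals the standard deviation among clones. If that were 30%, as a rough illustration, we would see a gap of at least 30% about one time in three with no paracingulin effect. Even 20% would produce it about one time in seven. If one group drew a claudin-2-poor clone and the other three clones were high, we could get a gap near 50%. More junctions and repeat cultures would only measure that accidental gap more precisely.

So the means would agree on average over many independent clones, but these particular means could lie far apart in either direction, and 30% is not outside the no-effect expectation. To test paracingulin, we should re-express it in each knockout and see whether the gap closes, or compare acutely edited pools. Starting from a characterized, uniformly claudin-2-positive subclone, and measuring the spread among several wild-type derivatives, would also give us a meaningful baseline.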